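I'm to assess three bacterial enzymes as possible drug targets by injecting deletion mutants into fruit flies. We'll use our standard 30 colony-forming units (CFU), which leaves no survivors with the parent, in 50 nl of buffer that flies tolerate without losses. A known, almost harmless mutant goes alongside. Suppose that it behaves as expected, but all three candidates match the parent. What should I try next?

Injection injury is the obvious worry, but flies survive the buffer injection, so that wouldn't explain it.

What bothers me more is judging damage by an endpoint that is reached every time. If reaching it takes only part of normal capacity, the rest can vanish unnoticed. Platelets look normally spread after losing half their pulling force, probably because spreading needs so little. My dead flies could be equally uninformative: a bacterium missing a helpful enzyme probably still has enough in reserve, and I'd discard a target that does contribute.

So I'll go down in dose before moving to other genes. Thirty CFU sounds tiny, but it can saturate this assay, and the control proves only that I can see a near-total loss. I'll try 10 CFU, adjusting until the parent spares 5–10% of flies, and run all strains there and threefold higher. I need over 50 flies per group and four days of scoring. I'll also plate each inoculum, since a slight underdose near the threshold could pass for attenuation.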